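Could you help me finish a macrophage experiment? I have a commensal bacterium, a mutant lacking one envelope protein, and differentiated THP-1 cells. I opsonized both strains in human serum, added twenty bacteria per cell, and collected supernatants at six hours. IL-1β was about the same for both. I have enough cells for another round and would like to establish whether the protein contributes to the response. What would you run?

Wells given equal numbers of bacteria can end up with very different numbers inside the macrophages. Opsonization may favor your mutant's entry enough to conceal weaker induction, so use the next round to pair release with load.

1. Include both strains with and without opsonization. Check inocula by plating and compare growth in your medium.
2. Spin briefly, allow 30 minutes, then kill external bacteria for an hour with antibiotics validated for both.
3. Wash, gently lyse, and plate. Percent uptake is 100 × internal count / inoculum count. Confirm with two-color staining before and after permeabilization.
4. Hold matching wells in antibiotics, then measure cytokine and surviving bacteria together at six hours.
5. Run every group with and without cytochalasin D, verifying that it stops entry.

The last step matters because IL-1β does not always require ingestion, and opsonization alone can suppress it. Surplus internal mutant suggests a concealed contribution only if blocking reduces release or a deficit emerges at matched loads. If entry, survival, and cytokine all match, report no detectable contribution at comparable intracellular load.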